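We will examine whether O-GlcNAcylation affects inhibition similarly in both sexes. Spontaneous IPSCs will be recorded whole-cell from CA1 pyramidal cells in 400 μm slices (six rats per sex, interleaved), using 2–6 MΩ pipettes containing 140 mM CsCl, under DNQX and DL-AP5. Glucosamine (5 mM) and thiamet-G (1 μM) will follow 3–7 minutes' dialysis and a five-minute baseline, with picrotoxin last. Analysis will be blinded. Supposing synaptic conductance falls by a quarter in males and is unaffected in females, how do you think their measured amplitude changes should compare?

Let's write current as conductance times driving force. With 140 mM CsCl inside, chloride reverses near 0 mV, so at a fixed negative holding potential we record inward IPSCs proportional to conductance. The pipette largely overrides any native sex difference in chloride gradient, while DNQX and AP5 remove excitatory currents and picrotoxin confirms the events' identity.

Could chloride still be loading during baseline? To hide a 25% conductance loss, driving force would have to grow by a third afterwards. Through these pipettes, we expect somatic chloride to exchange within roughly a few minutes, and the prominent spontaneous IPSCs arise mostly near the soma. After 3–7 minutes of dialysis, the remaining drift should be small, and we can see it in the baseline.

Next we consider whether the measurement compresses the change. With a rough series resistance of 15 MΩ and a 1 nS event, we lose only about 1.5% of the driving force, which hardly affects the ratio. The detection threshold can matter more, because the smallest events drop out as they shrink, raising the mean of those remaining. However, high chloride gives events of typically tens of picoamps against a few picoamps of noise, so we expect some underestimation rather than a lost effect.

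We should therefore see amplitudes fall by about a quarter in males, perhaps somewhat less, and stay near baseline in females. A 60 pA event would become about 45 pA in a male and remain about 60 pA in a female, reflecting the underlying sex difference.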